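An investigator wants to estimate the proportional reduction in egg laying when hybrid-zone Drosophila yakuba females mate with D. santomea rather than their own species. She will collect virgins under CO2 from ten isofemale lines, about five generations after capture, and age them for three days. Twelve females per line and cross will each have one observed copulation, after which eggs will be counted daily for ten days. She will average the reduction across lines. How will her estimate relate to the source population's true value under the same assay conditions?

The quantity sought is a ratio of egg output after two kinds of mating, so an artefact matters chiefly if it affects one cross proportionally more than the other.

Founder effects and inbreeding are the first consideration. Each isofemale line holds only a small part of the population's variation, but ten independently founded lines sample at least about forty wild haploid genomes. Drift moves individual lines in different directions, adding scatter without a consistent shift. Inbreeding could lower fecundity, but both crosses use females from the same lines, so a general proportional decline cancels. A material bias would require inbreeding to alter the response to heterospecific ejaculate specifically, and there is little reason to expect much of that after five generations.

Laboratory culture also relaxes any selection that hybridisation imposed on females in the contact zone. Erasing an evolved response so quickly would require a substantial cost to that response in culture, making appreciable loss unlikely. Carbon dioxide can disturb mating and physiology, but brief exposure followed by three days of recovery, applied equally to both groups, should leave little effect on the ratio.

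Her estimate should therefore lie close to the source population's true proportional reduction under these assay conditions, with no substantial bias expected in either direction. Observing a single copulation ensures that failure to mate and remating do not masquerade as differences in laying. The remaining uncertainty is ordinary sampling error, best expressed from the variation among the ten line-specific reductions.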